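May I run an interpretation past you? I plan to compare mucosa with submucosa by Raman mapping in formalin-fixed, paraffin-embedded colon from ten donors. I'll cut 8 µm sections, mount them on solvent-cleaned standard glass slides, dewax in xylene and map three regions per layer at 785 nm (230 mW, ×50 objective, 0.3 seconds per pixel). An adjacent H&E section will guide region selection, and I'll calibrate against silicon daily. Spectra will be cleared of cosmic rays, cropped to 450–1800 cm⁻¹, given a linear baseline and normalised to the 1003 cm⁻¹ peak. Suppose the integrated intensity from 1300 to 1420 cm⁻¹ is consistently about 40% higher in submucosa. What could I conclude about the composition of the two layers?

Let's start with what this processing assumes. A linear baseline and a single reference peak work when the signal comes from the sample and the background is nearly straight, as with thick tissue or sections on calcium fluoride. We have 8 µm of fairly transparent tissue on ordinary glass, so plenty of laser light reaches the slide.

At 785 nm, standard glass gives a strong, broad luminescence centred near 1380 cm⁻¹, almost exactly in our window. It can rival or exceed the tissue signal, and a straight baseline cannot remove a hump. Neither solvent cleaning nor silicon calibration helps.

Would it cancel between layers? Mucosa is densely cellular, whereas dewaxed submucosa is loose collagen with gaps, giving us less tissue signal over the same glass. Collagen is also relatively poor in phenylalanine, which supplies our 1003 cm⁻¹ reference. If glass dominates the window, a reference peak just 30% weaker gives 1/0.7, or about a 40% increase. That is entirely plausible, and it would recur in every donor because the architecture does.

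We might also suspect residual wax, which has bands near 1296 and 1418 cm⁻¹. Its sharp companions at 1063 and 1133 cm⁻¹ would reveal it, but after thorough dewaxing it is probably the smaller contribution.

So we couldn't conclude anything about composition from this 40%. The likeliest reading is glass luminescence divided by a weaker tissue peak, even though the layers really do differ. Before using the donor sections, let's record bare glass at the same settings and compare its shape with the submucosa-minus-mucosa spectrum. Then we should mount on Raman-grade calcium fluoride or mirror-polished stainless steel, whose own background is negligible here, exclude empty pixels and assess collagen through its bands near 855, 938 and 1245 cm⁻¹. For slides already made, fitting a measured glass spectrum before normalising offers a partial rescue.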